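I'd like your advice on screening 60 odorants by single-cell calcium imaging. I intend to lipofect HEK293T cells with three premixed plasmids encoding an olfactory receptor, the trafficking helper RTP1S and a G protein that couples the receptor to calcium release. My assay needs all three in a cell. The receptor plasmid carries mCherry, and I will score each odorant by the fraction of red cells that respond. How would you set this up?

A silent red cell might lack an accessory protein. In lipofected A549 cells, only about half of expressing cells detectably express all three plasmids, and extra DNA does not help. Your cells could differ, so run a pilot first.

Give each plasmid a color distinguishable from your calcium indicator. Unmix with single-plasmid wells, and set each threshold on wells missing only that plasmid. Then find what share of red cells show both other colors. If it is high enough to keep weak odorants detectable, screen with mCherry alone. Otherwise, score only triple-positive cells.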